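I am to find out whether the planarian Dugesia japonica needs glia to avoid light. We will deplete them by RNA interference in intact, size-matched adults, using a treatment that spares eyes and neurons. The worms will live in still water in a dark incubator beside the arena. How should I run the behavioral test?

Blindness would be the obvious confound, but this treatment leaves the eyes alone. What bothers me is judging a component in animals that have had nothing to do. Tests that omit working conditions miss whatever those conditions require. Dilute gel, for instance, looks best for growing vessels in a stationary plate, but the value of denser gel emerges when droplets must carry organoids through shaking.

Worms taken straight from the incubator are my stationary plate, and could make glia seem dispensable.

Glia-depleted planarians can look nearly normal until prolonged stimulation delays or prevents their escape from light. For this species, that is only my suspicion. I will pilot 20 minutes of shaking at 50 to 100 rpm under direct light on spare controls, easing off if their navigation suffers. Then I will record both groups for five minutes before and immediately afterward, and compare their changes.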